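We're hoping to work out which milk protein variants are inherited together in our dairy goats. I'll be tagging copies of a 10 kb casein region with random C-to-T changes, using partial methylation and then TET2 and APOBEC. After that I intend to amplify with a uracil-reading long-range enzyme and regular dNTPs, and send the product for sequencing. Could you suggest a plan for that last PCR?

Add 5-methyl-dCTP to that PCR too, checking that your enzyme accepts it. Regular dNTPs give little or no product from converted DNA this long, while the methylated nucleotide allows efficient amplification and preserves your tags. This is an unexplained, passing observation from one human locus, so confirm it in goats.

Amplify one converted sample with and without it, starting at 1:1 with dCTP as a first try. Keep total cytosine nucleotide, magnesium and cycling identical. Use the additive for the herd if its 10 kb gel band is stronger, and otherwise leave it out.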